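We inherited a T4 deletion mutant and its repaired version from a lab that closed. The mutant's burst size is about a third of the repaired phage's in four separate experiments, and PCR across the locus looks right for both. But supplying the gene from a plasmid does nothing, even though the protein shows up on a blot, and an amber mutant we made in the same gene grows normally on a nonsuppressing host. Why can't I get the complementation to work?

Complementation probably fails because losing this protein isn't what lowers the burst size. Your plasmid and amber results agree on that.

My best bet is that the deletion disturbs a neighbor by removing a promoter, ribosome binding site or overlapping reading frame, or by disrupting translational coupling. T4 genes are tightly packed, and repair would restore all of these, whereas your plasmid wouldn't. Next likeliest is a second mutation that the repaired phage lacks. Passage, plaque picking, a cross with wild type or a tube mix-up can leave a supposedly matched pair differing at many sites. PCR wouldn't reveal either problem, and both would reproduce in every experiment.

I'd sequence the whole genomes of the two stocks you actually assayed, compare them, and inspect the deletion endpoints. If they differ only at the deletion, measure neighboring transcripts during infection and try complementing with the adjacent genes, downstream first, since normal RNA levels won't exclude a translation defect. If they differ elsewhere, those changes may still be harmless, so backcross or rebuild the deletion in your own wild type, sequence it alongside that parent, and see whether the small burst follows it. Rebuilding is also your fallback if nothing stands out.

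Check where your amber sits, too. A late stop or readthrough could leave enough activity, so use two early stops before calling the protein dispensable.

Measure rescue in a single growth cycle against an empty vector, and keep plasmid inserts from spanning the deletion, because T4 recombines readily and repaired progeny can mimic complementation.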